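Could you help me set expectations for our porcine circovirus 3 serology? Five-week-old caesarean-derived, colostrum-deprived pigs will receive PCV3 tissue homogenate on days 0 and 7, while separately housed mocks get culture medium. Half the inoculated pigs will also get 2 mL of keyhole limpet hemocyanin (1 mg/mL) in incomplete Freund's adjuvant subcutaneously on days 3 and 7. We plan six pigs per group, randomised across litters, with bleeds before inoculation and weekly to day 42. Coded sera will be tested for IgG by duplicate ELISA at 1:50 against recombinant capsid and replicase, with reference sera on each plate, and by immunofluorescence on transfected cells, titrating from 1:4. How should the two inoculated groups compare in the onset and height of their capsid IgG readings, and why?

Colostrum-deprived pigs have essentially no maternal antibody, so capsid IgG reflects their own primary response, which usually takes two weeks or more and depends on antigen supply. Hemocyanin in adjuvant activates lymphoid cells, and because circoviruses replicate in dividing cells, it may increase that supply.

Could the treatment raise readings by itself? It would have to induce IgG that binds your antigens, and hemocyanin is unrelated to capsid. Extra total IgG might add a little background at 1:50, but that should affect replicase wells too, and would not selectively stain capsid-transfected cells. It is unlikely to pass for seroconversion across your assays.

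Expect both inoculated groups to seroconvert, roughly two to four weeks after inoculation, while mocks stay negative. Any difference should favour a somewhat earlier, higher response in the hemocyanin group, with immunofluorescence titres following the ELISA. The boost is not guaranteed, since both groups get the same inoculum, and with six pigs each and weekly bleeds, the curves may overlap considerably.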